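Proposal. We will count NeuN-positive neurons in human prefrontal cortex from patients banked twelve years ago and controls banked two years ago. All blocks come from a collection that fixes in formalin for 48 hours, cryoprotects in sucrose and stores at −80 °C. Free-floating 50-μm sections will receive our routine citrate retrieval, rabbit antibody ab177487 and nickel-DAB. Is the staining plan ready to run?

Review. The counts rely on one recognition site in groups stored for unequal periods. If storage progressively buries a site, the older group will seem depleted even when nothing is lost.

That can happen to NeuN after years in formalin, possibly through continued cross-linking. The proposed antibody can fail from five years onward, while ab104224 can still work at twenty. The experience of other laboratories is mixed, and users of brains kept in fixative should check their own material. In such a collection, these patients could show a false neuronal deficit.

However, that process needs prolonged contact with formalin. These blocks all left it after two days and spent the remaining years frozen. Fixation is therefore matched, and well short of the one year at which ab177487 still stains strongly. Run the staining as written, with the routine antibody.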